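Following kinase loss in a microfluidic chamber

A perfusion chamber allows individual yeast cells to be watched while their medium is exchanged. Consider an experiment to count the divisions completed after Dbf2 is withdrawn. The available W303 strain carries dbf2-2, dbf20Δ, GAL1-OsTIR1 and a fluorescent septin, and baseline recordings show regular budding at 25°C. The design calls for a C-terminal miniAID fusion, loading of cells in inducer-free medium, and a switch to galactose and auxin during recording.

A hasty experiment could report continued division after Dbf2 withdrawal when the cells never carried a working degron. Correctly tagged dbf2-2 dbf20Δ cells are inviable, so colonies from direct transformation are likely to be mistargeted or suppressed. Precise control of the medium offers no protection, because the lethality requires neither auxin nor OsTIR1 induction. It occurs with a single miniAID repeat as well as with three.

The remedy is to establish a partial bypass before the fusion is made.

1. Introduce CDC14-TAB6-1 by mating or integration and confirm its sequence. This dominant allele weakens the nucleolar retention of Cdc14, whose release Dbf2 normally promotes.
2. Fuse 3×miniAID-kanMX to dbf2-2, selecting at 25°C on YPD with G418. Verify the junctions and the temperature-sensitive mutations.
3. Before loading a chamber, spot tagged clones and the untagged parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. The fusion strain should grow efficiently except on galactose with auxin.
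4. Store independent isolates with their complete genotypes, including whether a wild-type CDC14 copy persists.
5. Determine depletion timing by western blot in cultures at the imaging temperature. A halt in growth is not proof that all the protein has gone, and combining heat with degradation calls for its own pilot.
6. Record tagged and untagged cells, both carrying the bypass, through identical medium changes. Compare cells at equivalent cell-cycle stages.

Score septin splitting, rebudding and lysis separately, and measure DNA content in parallel cultures. Depleted cells can split their rings and rebud at 30°C, so a new bud alone does not indicate a completed division or failed degradation.

This lethality and its rescue are established for C-terminal fusions in W303. For another allele, tag a diploid heterozygous for the bypass and dissect tetrads to see whether it is needed.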